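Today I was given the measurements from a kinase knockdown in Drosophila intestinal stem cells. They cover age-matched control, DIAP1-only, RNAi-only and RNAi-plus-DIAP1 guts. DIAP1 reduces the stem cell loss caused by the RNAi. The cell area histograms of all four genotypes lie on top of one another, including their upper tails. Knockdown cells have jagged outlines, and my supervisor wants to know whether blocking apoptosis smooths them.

Could size distort this comparison? That happens when DIAP1 or the knockdown enlarges cells, since larger ones tend to be more convoluted anyway. Here the areas agree across all four groups, so I can use every cell without size matching. I'll calculate form factor (4π × area/perimeter²), check aspect ratio for elongation, and run Mann–Whitney tests on gut medians. Comparing the combined genotype with RNAi alone will tell me about smoothing, and comparing it with DIAP1 alone will tell me whether any jaggedness remains.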